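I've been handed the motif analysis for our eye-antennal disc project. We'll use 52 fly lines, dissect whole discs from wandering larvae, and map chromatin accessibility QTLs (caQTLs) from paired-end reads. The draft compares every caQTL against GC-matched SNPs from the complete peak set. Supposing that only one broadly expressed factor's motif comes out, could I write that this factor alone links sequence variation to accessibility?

What bothers me is getting one answer from a collection of unlike things. If an effect lives in a small subset, everything else I include waters it down. I remember this from sequence-learning tasks: people slow when a practised pattern changes but soon adjust, so averaging the entire block probably hides some of the stumble.

My equivalent of those first trials is the handful of peaks run by, say, a photoreceptor factor. Thousands of other caQTLs, plus motif matches where nothing binds, would drown them, and GC matching won't help. I could get a lone broad factor even with many local ones at work, so that claim wouldn't follow.

I'll keep the pooled test but also test each cell type's accessible regions on their own. Someone else's single-cell ATAC atlas of this tissue and stage will do, since it only defines regions. For each set, both my caQTLs and my non-associated controls must fall inside it. I'll run Fisher's exact tests, correct across motifs and sets, and look at counts before filtering, as a few dozen altered sites may be all that a real hit has.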